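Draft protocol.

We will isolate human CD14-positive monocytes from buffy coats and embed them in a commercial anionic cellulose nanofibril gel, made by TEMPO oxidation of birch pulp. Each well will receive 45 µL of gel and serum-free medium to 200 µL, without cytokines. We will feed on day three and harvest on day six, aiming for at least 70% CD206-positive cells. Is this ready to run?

Comments. The draft relies on a scaffold to instruct the cells, yet selects it under a broad catalogue heading. Products under one heading can carry different surface groups, and having the same sign of charge is no assurance of having the same biological effect.

TEMPO oxidation puts carboxylate on the fibrils. Expect about 40% positive cells, which would miss your target and could send you hunting for a fault in the isolation. Sulfate is weaker still, at about 25%, whereas phosphate reaches about 80% at similar stiffness and substitution. This ranking is empirical, and its cause is unknown. Please revise as follows.

1. Substitute 0.5% phosphorylated nanofibrils, with about 0.84 mmol/g of phosphate.
2. Autoclave for 15 minutes at 121°C.
3. With a positive-displacement pipette, blend 100 µL of 10× PBS into 1.9 mL of gel.
4. Add just 100 µL of concentrated cells, so that the gel stays near its starting strength.
5. Plate as drafted, verifying the new supply against unstimulated and M-CSF/IL-4 wells from each donor.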